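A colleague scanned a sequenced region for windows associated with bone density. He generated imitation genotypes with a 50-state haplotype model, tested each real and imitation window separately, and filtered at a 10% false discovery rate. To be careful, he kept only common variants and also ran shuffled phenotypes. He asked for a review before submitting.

Linked variants share association signal, so controls must share it too. His hidden Markov knockoffs may share too little, and with marginal p-values they can exceed 10% for common as well as rare variants. Shuffling hides this by erasing the signal.

He should use sequential regression, which holds the target more dependably. Each knockoff is a dosage fitted on neighbors outside its tight cluster and their earlier knockoffs, plus permuted residuals. He should then validate generator and score jointly on hundreds of traits with planted effects, checking that false selections average at most 10%.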